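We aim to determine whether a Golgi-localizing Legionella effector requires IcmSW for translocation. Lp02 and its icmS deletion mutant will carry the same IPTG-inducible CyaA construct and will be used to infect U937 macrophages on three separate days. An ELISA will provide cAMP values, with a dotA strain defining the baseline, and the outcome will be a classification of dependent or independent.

Standard practice compares matched post-exponential cultures, but stationary phase lowers DotL only in the mutant, which could make an independent effector seem dependent. We will therefore begin induction early in exponential growth and infect with late exponential bacteria of both strains.

After confirming equal fusion abundance, we will express baseline-corrected mutant cAMP as a fraction of baseline-corrected wild-type cAMP. Each day will include the independent effector RalF, and a RalF shortfall will prompt checks of DotL, viability and strain identity. With RalF near one, a consistently much smaller fraction will classify our effector as dependent.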